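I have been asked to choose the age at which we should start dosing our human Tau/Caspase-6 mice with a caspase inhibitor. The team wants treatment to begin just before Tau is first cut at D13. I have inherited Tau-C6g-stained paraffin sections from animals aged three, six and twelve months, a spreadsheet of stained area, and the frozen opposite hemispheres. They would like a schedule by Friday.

I cannot date onset from that spreadsheet, because Tau-C6g also stains paraffin sections of mouse brain lacking its epitope. I need denaturing blots of each age, with wild-type brain alongside and recombinant human Tau, both intact and Caspase-6-digested. Once the digest shows up, I will accept Tau-sized bands absent from the wild-type and intact lanes. A band means cleavage has begun by that age. A blank cannot mean it has yet to begin, since this antibody can miss cleaved brain Tau. Detection in vivo is unproven, so I will warn everyone that onset may remain unknown.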